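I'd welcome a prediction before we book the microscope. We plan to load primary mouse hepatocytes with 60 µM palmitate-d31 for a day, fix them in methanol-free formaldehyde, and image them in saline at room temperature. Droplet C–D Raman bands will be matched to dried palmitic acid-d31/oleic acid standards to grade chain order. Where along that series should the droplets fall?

Loss of droplet lipid during fixation is the common concern, but your preparation uses no alcohol or detergent to extract it.

Your question does assume that the sample lies somewhere along the series. Sharing a labelled molecule doesn't ensure that, because band shape reports how the molecule sits among its neighbours. A closest match exists even when every candidate is wrong.

Your droplets may fall nowhere on it. In fixed HeLa cells, this loading gives an ordered band that the two free acids don't reproduce at any ratio tried, probably owing to incomplete mixing. Hepatocytes process and export fat differently, so for them this is only a suspicion. If their droplets are similarly ordered and get matched to a liquid standard, you would describe them as more fluid than they are.

In HeLa cells, the references that cover almost the entire range are mixtures of the phospholipids DPPC-d62 and DOPC, and loaded droplets look like nearly pure DPPC-d62. Test that series in a pilot. Dry DOPC/DPPC-d62 ratios of 0–8 from chloroform onto calcium fluoride, and check about ten positions per spot. Overlay both sets of standards on hepatocyte droplets given palmitate with and without arachidonate. Adopt the phospholipids if they reproduce peak position and width in both treatments, within the scatter of your own replicates.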